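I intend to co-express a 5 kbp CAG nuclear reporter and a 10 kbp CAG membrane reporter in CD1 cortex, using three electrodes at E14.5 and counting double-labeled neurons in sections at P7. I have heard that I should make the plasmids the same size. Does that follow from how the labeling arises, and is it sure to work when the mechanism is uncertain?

Matching largely prevents the segregation, though it does not guarantee two colors in every cell. With your current pair, the small plasmid labels deeper neurons as well as the superficial ones expressing both, even at equal molarity.

To label a neuron, DNA must reach its progenitor, enter and express detectably. Small plasmids may travel farther through tissue, or large ones may enter or express less efficiently. Either way the disadvantage follows size, so matching works under both explanations. Enlarge your nuclear reporter to 10 kbp with noncoding filler and inject both at 2 μg/μL.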